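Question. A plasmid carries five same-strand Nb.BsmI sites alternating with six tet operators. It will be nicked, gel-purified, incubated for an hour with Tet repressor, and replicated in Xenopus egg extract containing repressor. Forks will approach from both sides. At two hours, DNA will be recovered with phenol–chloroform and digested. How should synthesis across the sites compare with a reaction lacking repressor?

Model answer. Rapid resealing is the obvious worry, but repressor bound beside the nicks inhibits ligation without stopping forks.

A subtler concern is that lesions are stacked to force breakage, and overdriving a first step can choke the next. Five tandem Cas9 nickase targets do this: collapse is efficient, but completion is undetectable, although one target allows it. The probable obstacle is enzyme that lingers on the DNA, which requires the enzyme to be there during repair. This plasmid never meets Cas9, and gel purification removes Nb.BsmI.

The experiment can therefore proceed with all five nicks. Expect nearly every plasmid to suffer collapse, and synthesis nevertheless to reach about the control level. Count slightly shortened fragments as completed, because repair often deletes whole repeats.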